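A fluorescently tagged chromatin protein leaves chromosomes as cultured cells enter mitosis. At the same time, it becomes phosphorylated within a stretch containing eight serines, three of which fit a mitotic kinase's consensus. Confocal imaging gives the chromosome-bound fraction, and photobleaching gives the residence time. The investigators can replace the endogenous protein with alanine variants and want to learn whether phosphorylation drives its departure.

Residence time reflects every route off the chromosome, regulated or spontaneous. Call the phosphorylation-driven departure rate p, the spontaneous rate s and the effective binding rate a. In a two-state model:

Residence time = 1/(p + s)

Bound fraction = a/(a + p + s)

Suppose p dominates in wild type. Removing the main kinase targets lowers p, so both quantities rise. Further substitutions may damage binding contacts and raise s. If s gains what p lost, both quantities return to normal. An eight-alanine protein can therefore look normal even when phosphorylation drives wild-type release.

It follows that subsets must be imaged from the outset. Alongside wild type and the full mutant, test alanines at the three consensus sites, overlapping pairs of them and the trio plus a neighbour. Mutate the other five alone to probe s, and try a glutamate trio, remembering that mimics can fail. Pursue the longest-bound variant.

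The algebra shows that cancellation is possible, but evidence for its frequency is thin. Check by depleting the kinase: a bypassing mutant should still leave while wild type stays.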